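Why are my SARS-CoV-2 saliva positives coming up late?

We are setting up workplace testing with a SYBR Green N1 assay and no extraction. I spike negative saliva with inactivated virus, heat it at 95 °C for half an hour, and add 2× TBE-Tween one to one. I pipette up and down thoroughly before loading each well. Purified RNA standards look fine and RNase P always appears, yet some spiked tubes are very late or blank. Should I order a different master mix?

Try dropping the up-and-down pipetting first. It stirs up saliva solids, which are the likely inhibitors, and delivers them to every well. That alone can cost enough cycles to make a positive read negative.

Blend in the buffer, rack the tubes upright, and set a timer for at least five minutes. Then lift 5 µL from near the surface into 15 µL of master mix. Leave the bottom alone, even between replicates, and restart the timer if you stir it up.

Not every lab sees the same benefit, and the evidence is slim, so check it yourself. Take a few dozen salivas from different donors, spike them before heating to roughly a million copies per mL, and run replicates your way and this way. Compare how many are detected and how late they appear.

You will probably still get a few blanks with perfectly good RNase P, so that control cannot vouch for a viral negative. For failed spikes or people you suspect are infected, extract or swab instead of counting on dilution.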